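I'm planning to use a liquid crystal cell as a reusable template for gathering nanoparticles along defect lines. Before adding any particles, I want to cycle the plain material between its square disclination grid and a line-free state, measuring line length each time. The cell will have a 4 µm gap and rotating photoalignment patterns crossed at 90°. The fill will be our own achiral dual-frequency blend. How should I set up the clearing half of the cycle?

My instinct is to stand the director up with a fixed low frequency. But in cells like this filled with 1952H or 1999A, the grid can partly return after that drive ends, and sweeping down through the crossover leaves fewer defects. Results depend on the mixture, so for our blend this is a risk and a remedy to check.

I need our crossover at working temperature, with margin for drift and heating. I'll start above it, sweep down at constant amplitude, hold below it and switch off, allowing tens of seconds for switching. The 1952H recipe, 5 kHz to 1 kHz at 8 Vrms around a 1.74 kHz crossover, gives me a model to adapt.

Line length must come from the relaxed cell at zero field, including views without polarizers, where faint disclinations are easier to find. If patches persist, I'll confirm the crossing and try a slower ramp or more voltage.

I'll alternate swept and direct resets on the same rewritten grid at equal voltage and duration, and adopt whichever repeatedly leaves less line.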